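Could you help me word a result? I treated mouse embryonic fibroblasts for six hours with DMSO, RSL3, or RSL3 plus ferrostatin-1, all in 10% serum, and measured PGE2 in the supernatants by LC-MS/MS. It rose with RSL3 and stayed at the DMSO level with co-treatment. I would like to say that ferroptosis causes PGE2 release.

Supernatant concentrations reflect what the medium supplied, plus production, minus consumption. Ferrostatin-1 can lower prostaglandin production even in healthy cells, so matching DMSO does not establish ferroptosis dependence.

Repeat the experiment, adding ferrostatin-1 alone and cell-free medium. Compare RSL3/DMSO with co-treatment/ferrostatin-1 alone, testing the interaction in a two-way ANOVA on log concentrations. A second ratio near one and clearly below the first supports dependence, while similar ratios leave it unresolved. Say "release" only if the RSL3 samples exceed both DMSO and cell-free medium, because dying cells stop consuming the medium's oxylipins.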